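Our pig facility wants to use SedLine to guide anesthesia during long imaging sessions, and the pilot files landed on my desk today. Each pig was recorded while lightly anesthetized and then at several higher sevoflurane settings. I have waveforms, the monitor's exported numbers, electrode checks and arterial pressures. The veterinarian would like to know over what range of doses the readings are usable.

These numbers come from small scalp voltages, which the monitor processes while marking whatever it takes for interference. At high doses the cortex falls silent between bursts. In dogs, SedLine sometimes marks that flat signal as artifact without any movement, perhaps because background noise dominates, though that is untested. If I defined usable by low artifact, I might reject real recordings of the deepest anesthesia.

Nor can artifact serve as a depth gauge. In heavily suppressed dogs it can average well above the awake level with sevoflurane and below it with isoflurane or propofol, and nobody knows why. The evidence is slim and may not transfer to pigs, so I need to check.

For each pig, I will plot artifact against suppression ratio and muscle activity, then read both flagged and unflagged waveforms. A flat trace with quiet muscles and acceptable impedance suggests suppression, active muscles suggest movement, and poor impedance suggests an electrode fault. I will compare the monitor's ratio with 100 × suppressed time / total time, and see whether flags fade when continuous EEG returns with the electrodes untouched.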